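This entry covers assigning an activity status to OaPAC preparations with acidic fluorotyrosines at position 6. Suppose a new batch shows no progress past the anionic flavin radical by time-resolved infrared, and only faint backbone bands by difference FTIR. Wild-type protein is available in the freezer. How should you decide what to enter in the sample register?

1. Assay turnover at saturating ATP in darkness and continuous blue light, because variants with these spectra can retain near-wild-type efficiency.
2. Include wild type to verify the light response, and a no-enzyme blank to define background.
3. Check flavin absorption under sustained light. Even a slight red shift suggests function, though on evidence too sparse to replace step 1.
4. Enter "photoactive" for light-stimulated turnover, or "constitutively active" for equal turnover above background. For blank-level rates with a responsive wild type, enter "inactive" with the conditions and detection limit.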